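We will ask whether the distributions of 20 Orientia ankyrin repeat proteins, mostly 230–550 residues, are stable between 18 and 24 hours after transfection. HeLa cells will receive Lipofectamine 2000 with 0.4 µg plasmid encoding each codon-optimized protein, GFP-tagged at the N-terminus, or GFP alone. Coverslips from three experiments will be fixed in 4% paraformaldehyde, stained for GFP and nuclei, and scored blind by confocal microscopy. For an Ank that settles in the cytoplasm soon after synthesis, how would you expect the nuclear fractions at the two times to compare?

Lipofection delivers plasmid that typically gives visible protein within several hours and keeps expressing well beyond the first day. Each fixed coverslip therefore shows a mixture of older and newly made molecules, distributed according to their rates of nuclear import, export, retention and turnover. GFP alone, at about 27 kDa, diffuses through nuclear pores and fills both compartments. The fusions, at roughly 50–90 kDa, will cross much more slowly unless actively transported.

One might wonder whether a tag of this size could hide an N-terminal targeting signal or encourage aggregation. It could affect where a particular Ank resides, which would matter for a claim about the native protein during infection. Here, however, each fusion is compared with itself six hours later, carrying the same tag. To create a difference, the tag would need an effect that develops within that window, such as aggregation beginning as protein accumulates. Expression is already well established by 18 hours, and an Ank that settles promptly in the cytoplasm gives little reason to expect such a change.

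The nuclear fraction should therefore be low and about the same at 18 and 24 hours. Cells may be somewhat brighter at the later time, but the additional protein will go to the same place, leaving only ordinary scatter among the three experiments. Blind scoring alongside the GFP control is a suitable way to establish that stability.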